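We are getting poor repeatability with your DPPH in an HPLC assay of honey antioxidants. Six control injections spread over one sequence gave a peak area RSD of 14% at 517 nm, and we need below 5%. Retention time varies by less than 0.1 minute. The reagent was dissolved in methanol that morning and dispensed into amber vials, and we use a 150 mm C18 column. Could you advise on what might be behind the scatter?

The likeliest cause is DPPH changing while the vials wait in the autosampler. Your steady retention times make the pump an unlikely source, so plot the six areas in injection order and look at the pattern:

- A steady fall suggests DPPH decay, which amber glass only slows. Keep the stock cold and dark, and prepare each control and sample at a fixed time before injection, such as 30 minutes.
- A rise suggests methanol evaporation or crystals still dissolving. Dissolve the stock completely and inject only once from each tightly capped vial.
- Low values after honey samples suggest that carryover is consuming DPPH. Use a 50% methanol needle wash to remove sugars, add a methanol blank, and filter samples after mixing, since methanol can precipitate honey components.
- Random scatter suggests injection or integration trouble. Purge the syringe, slow the draw, inject about 10 µL and check the baselines.

The quickest test is six consecutive injections of fresh control, with no honey between them. An RSD below about 2% points to ageing or carryover. If it remains high, repeat with caffeine at 273 nm. Scatter there too means the injector needs attention, whereas steady caffeine points to the visible lamp or DPPH loss on a dirty column. A water-rich or acidic gradient can also consume the radical, which may add scatter, especially below roughly 2 mM DPPH. If you use one, check by repeating the controls in isocratic 80:20 methanol and water without acid.

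If slight drift remains, run a control every four or five samples and calculate scavenging against the neighbouring controls.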